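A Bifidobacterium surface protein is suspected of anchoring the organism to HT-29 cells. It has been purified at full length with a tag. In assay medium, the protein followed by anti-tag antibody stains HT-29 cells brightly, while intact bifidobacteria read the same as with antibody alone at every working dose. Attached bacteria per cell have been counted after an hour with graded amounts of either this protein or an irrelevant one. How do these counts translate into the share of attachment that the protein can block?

The standard calculation treats any change in counts as competition, which fails when the added protein also fastens bacteria to cells. Writing out the contributions shows whether that matters here.

Let A be the bacteria per cell in control wells. Suppose a fraction f of this attachment needs sites that the protein recognises, and the protein occupies a fraction θ of those sites. In a simple proportional model, competition removes Afθ. Protein that holds both partners adds B bridged bacteria, so the observed count is:

N = A − Afθ + B

Dividing by the control gives:

R = N/A = 1 − fθ + B/A

When a protein rebinds bacteria, the last term can push R to ten or more, and a fragment that binds only host cells is needed. Here, however, the bifidobacteria stain at background. B is therefore negligible, and the full-length protein is a suitable competitor:

Percent inhibition = 100 × (1 − R) = 100fθ

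Apply this to the existing counts at each dose. As the cells saturate, θ approaches one and the plateau estimates the blockable share. Paralogs may use those same sites, so attributing that share to one gene calls for deletion and complementation.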